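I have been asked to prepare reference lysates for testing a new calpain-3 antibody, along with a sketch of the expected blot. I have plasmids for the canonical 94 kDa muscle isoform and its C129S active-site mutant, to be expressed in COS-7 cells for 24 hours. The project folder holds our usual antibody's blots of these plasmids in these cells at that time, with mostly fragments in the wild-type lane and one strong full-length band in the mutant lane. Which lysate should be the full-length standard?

The folder already contains an inactive mutant of this exact isoform, expressed in the cells I will use, and it stays intact. That is the comparison my prediction needs.

I would hesitate with a different splice variant, an unfamiliar cell type, or fragments that had merely been called autolytic. An active-site mutation removes only the enzyme's own cutting, so other proteases can still leave the mutant looking much like the wild type, as seems to happen with hMp84 in melanoma cells. Here the fragments disappear when the catalytic cysteine is replaced, which fits the established rapid autolysis of muscle calpain-3. The usual prediction holds, and the mutant will be my full-length standard.

First, I will sketch a faint or absent 94 kDa band with prominent fragments for the wild type, and a strong, largely intact 94 kDa band for the mutant.

Second, I will transfect empty vector, wild type and mutant side by side with equal amounts of DNA, and harvest them all at 24 hours as before.

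Third, I will lyse directly in denaturing buffer, heat the samples and freeze single-use aliquots, so that the standards stay consistent between gels.

Fourth, I will load equal amounts on duplicate blots, confirm transfer with a total protein stain, and probe one blot with each antibody.

Fifth, I will look for a 94 kDa band that the new antibody detects in the mutant lysate and that is missing from the empty-vector lane. I will look up its epitope before judging the wild-type lane, since it can only detect fragments containing that region.

If the old antibody sees the mutant band and the new one does not, I will troubleshoot the new antibody. Nothing here calls for a second sketch or a search for other proteases.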